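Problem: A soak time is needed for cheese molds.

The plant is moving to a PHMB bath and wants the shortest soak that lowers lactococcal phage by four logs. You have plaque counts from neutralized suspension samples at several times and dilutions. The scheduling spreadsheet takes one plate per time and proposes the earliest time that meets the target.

Action: Check the later samples before accepting that time. PHMB can clump live phages so that many yield one plaque, even with a validated neutralizer. An early dip could therefore set an ineffective soak. Calculate titers from every dilution, looking for disagreement between dilutions and rebounds exceeding water control scatter. If either recurs, derive no soak time. Report inactivation as unquantifiable, with aggregation suspected, and treat the highest well-supported titer from the proposed time onward as minimum survival. Even orderly counts establish only plaque reduction, because clumps can be stable.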